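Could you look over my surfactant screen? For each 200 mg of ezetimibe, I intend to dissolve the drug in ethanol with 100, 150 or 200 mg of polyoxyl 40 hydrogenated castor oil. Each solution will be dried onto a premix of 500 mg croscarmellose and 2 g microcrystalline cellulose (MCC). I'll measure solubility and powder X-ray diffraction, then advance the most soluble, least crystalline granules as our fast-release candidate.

Your winner could release more slowly than a plain dry blend. Soluble, mostly amorphous ezetimibe can still emerge slowly from these granules, and extra surfactant won't rescue it. If drying embeds the drug in cellulose, as seems likely, neither measurement would reveal that.

Dry each solution onto croscarmellose only and mix in MCC afterwards, for about twice the early release. The effect of drying with MCC varies in direction between labs and drugs, so dissolve both versions beside a dry blend, in triplicate. Choose your candidate on release at 10 and 45 minutes.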